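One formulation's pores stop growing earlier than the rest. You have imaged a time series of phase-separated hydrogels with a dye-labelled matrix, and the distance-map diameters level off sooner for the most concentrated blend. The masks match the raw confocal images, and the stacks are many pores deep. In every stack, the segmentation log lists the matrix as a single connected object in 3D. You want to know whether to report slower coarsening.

Most people would first check the plateau in replicate gels and then report it, and that is right here. A false plateau can arise when detached matrix droplets sit inside coarsened pores, where the distance map mistakes them for walls. Those droplets would appear as separate objects, but your matrix is one connected piece in every stack. Bright spots that seem isolated in a single slice are therefore joined to the network and should stay. Keep the masks and diameters as they are, and report that the concentrated blend coarsens more slowly.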